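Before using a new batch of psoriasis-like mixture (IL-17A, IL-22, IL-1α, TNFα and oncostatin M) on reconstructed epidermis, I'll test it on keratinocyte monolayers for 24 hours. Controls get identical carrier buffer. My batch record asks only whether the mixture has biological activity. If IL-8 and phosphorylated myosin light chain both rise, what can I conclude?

Best answer: A carrier effect would be the first worry, but your matched buffer covers it.

You are testing in one cell arrangement for use in another, which can mislead when different structures carry the signal. These cytokines raise myosin phosphorylation in monolayers, however soft the usual gels, yet lower it in stratified epidermis, possibly through differences in anchorage. Shared junction disruption and nuclear YAP don't imply a shared myosin response.

However, that only matters when predicting the tissue's response, and your record asks about the reagent. An active mixture is active whichever way epidermis responds. If both readouts rise over buffer controls, record the batch as active and use it as planned, at 10 ng/mL of each cytokine.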